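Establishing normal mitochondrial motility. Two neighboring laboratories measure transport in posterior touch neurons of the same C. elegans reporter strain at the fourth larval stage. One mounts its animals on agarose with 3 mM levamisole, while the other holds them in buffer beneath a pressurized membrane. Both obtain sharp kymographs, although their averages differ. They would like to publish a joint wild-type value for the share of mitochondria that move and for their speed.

A pooled average would describe neither preparation, because stilling a worm with a drug can alter its organelles. Expect 3 mM levamisole to make about twice as large a share of mitochondria move, with or without compression, while making anterograde travel about a quarter slower. Transport thus looks enhanced by one measure and impaired by another.

To locate the discrepancy, image about 15 stage-matched larvae in each of three conditions: membrane, levamisole, and the two combined. Keep membrane pressure, axonal region, movie length and movement threshold constant. Calculate moving over total mitochondria per animal, then apply analysis of variance with corrected pairwise tests. The drug is responsible if the combined condition tracks levamisole alone, whereas the mounting is suspect if it tracks the membrane alone. Analyze speed separately in each direction.

The joint baseline should use only drug-free recordings, with treated values listed apart. Even that baseline describes restrained animals. The drug's mechanism here is unknown and the evidence is slim, so repeat the calibration for other stages, neurons or doses.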